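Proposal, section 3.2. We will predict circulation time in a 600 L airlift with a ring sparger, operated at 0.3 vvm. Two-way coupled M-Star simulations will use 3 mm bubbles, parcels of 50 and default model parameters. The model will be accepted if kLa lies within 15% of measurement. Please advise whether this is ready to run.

Review. The plan lumps together the bodies that drive the motion, then tests a different quantity from the one it will report. Lumping need not conserve force, and a test quantity subject to offsetting effects can pass while the motion is badly wrong.

Both apply here. Under the square-root scaling that M-Star has used by default, each parcel pushes like seven bubbles. Liquid velocity roughly halves, so circulation time roughly doubles. Meanwhile gas stays longer and supplies more area, leaving kLa nearly unchanged. Your criterion could accept that model.

Please verify the third-law coupling exponent and specify a value of 1, which restores individual-bubble velocities in a pilot airlift. Add an ungrouped reference run, scaled down if necessary, and compare velocity, holdup and kLa one by one. Base acceptance on measured circulation and holdup too. Finally, require a stable free surface and local gas fractions below one, since full coupling can fail in industrial vessels.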